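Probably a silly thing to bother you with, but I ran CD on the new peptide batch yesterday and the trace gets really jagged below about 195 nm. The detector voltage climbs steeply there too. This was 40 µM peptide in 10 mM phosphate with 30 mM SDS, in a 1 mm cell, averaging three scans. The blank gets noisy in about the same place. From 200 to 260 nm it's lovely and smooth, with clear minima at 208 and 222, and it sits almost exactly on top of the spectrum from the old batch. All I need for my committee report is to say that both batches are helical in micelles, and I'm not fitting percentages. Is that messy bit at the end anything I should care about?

No, that's normal, and your data support saying that both batches are helical in SDS micelles. Below about 195 nm, the sample, buffer and oxygen absorb more while the lamp supplies less light, so the detector voltage rises and amplifies the noise. Your blank doing the same thing shows that it isn't a problem with the batch.

The minima at 208 and 222 nm are the evidence you need, so there's no reason to rerun it. Overlay the two blank-subtracted spectra from 200 to 260 nm, and note in the legend that shorter wavelengths were omitted because of high detector voltage.

For the report, you could write, "Both batches gave nearly identical CD spectra in 30 mM SDS, with minima at 208 and 222 nm characteristic of an alpha helix."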